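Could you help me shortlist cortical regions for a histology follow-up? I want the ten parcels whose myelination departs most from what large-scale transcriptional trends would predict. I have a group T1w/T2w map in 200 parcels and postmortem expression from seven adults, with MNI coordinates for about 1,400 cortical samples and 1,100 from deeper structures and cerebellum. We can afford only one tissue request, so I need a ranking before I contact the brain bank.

A quick ranking built from cortical samples alone could flag parcels that look exceptional only because the trends were poorly estimated. Your shortlist consists of residuals, so it inherits any weakness in the predictors. The other 1,100 samples supply strong positional contrasts that can improve them.

1. Pool all 2,500 samples and adjust for donor without normalizing structures separately.
2. Fit partial least squares from centered expression to standardized (|x|, y, z). Let cross-validated position prediction set the component count, probably three, then refit on everything.
3. At this point, keep the cortical scores, interpolate them by distance, and average them into your 200 parcels.
4. Regress T1w/T2w on all components together. Check the model with spin tests and against plain coordinates.
5. Rank parcels by absolute residual.

Before ordering tissue, repeat this with cortex-only training and bootstrap the R² gap, since the whole-brain advantage has not been widely confirmed. Favor parcels that stay near the top as each donor is dropped. Be wary of the cortical poles, where expression tends to predict position least accurately.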